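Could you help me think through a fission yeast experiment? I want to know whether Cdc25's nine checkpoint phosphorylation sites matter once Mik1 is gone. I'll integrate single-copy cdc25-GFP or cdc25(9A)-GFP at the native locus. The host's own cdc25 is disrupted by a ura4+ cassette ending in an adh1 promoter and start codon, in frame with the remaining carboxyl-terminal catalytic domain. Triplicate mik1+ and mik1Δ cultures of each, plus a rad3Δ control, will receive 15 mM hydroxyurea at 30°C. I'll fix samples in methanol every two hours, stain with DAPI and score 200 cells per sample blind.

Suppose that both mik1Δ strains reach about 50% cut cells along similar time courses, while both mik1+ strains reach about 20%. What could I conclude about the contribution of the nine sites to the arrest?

The adh1 promoter and in-frame start codon stand out, because they should make your disrupted allele express Cdc25's catalytic domain strongly and constitutively. That domain can activate Cdc2 without the amino-terminal region through which the checkpoint restrains it. All four strains would therefore probably contain a poorly regulated phosphatase alongside the version you are testing. Sharing this background doesn't cancel its effect, since it bypasses the very regulation you want to compare.

Your numbers would fit that explanation. A mik1+ strain with wild-type Cdc25 should arrest in hydroxyurea with only a few percent cut cells, so 20% suggests an already leaky checkpoint. The rise to 50% shows that Mik1 restrains mitosis in this host, but the matching curves can't tell you whether the nine sites are dispensable or their contribution is masked.

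I would rebuild the strains with the residual coding sequence and adh1 promoter removed, for example by replacing cdc25 cleanly with each tagged allele. Confirm that cdc25-GFP mik1+ arrests like an untagged wild type, then repeat the comparison.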